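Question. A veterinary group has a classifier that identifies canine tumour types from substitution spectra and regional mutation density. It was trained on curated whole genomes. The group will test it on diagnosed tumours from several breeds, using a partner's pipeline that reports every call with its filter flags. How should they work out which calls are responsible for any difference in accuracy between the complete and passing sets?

Model answer. A model that learned from clean data is about to receive errors that all come from one process. Such errors need not be equally harmful. Scattered mistakes probably leave a pattern recognisable, whereas a mistake repeated in the same context shifts every sample in one direction.

Here the partner's pipeline could repeat one false substitution in every dog, distorting both spectrum and density. Treating the failed calls as general noise would then badly underestimate what one removal could recover.

In human whole genomes, removing a single artefact can close about four-fifths of the gap with all other failed calls left in. The evidence is narrow, so in dogs this is a suspicion to test.

The group should fix the model and score both call sets. They should then compare the 96-class trinucleotide spectra of failed, passing and training calls within each tumour type, looking for classes inflated across unrelated cancers. After inspecting the surrounding sequence, especially single-base repeats, they should remove each candidate alone and divide the accuracy regained by the whole gap. A dominant artefact should also stand out in held-out dogs, and beat the removal of equally many other failed calls. If none emerges, they should try cumulative removal.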